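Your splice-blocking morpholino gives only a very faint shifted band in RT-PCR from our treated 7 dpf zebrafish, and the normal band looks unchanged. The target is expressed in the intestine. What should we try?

Repeat the RT-PCR on dissected gut before changing the oligo. The shifted band, if absent from controls, suggests that it works, and my best bet is that it reaches only a fraction of the expressing cells, whose signal is swamped by normal transcript from the rest.

These are the causes I would consider, in order.

- Delivery may be local or fading. After gavage or soaking, expect partial knockdown mainly in the pinocytic mid-intestine behind the bulb. Pool 15 to 20 guts per group and test bulb, middle and posterior pieces separately. For a cleaner measure, use fluorescein-tagged oligo, sort positive cells from 50 to 100 guts, and compare with tagged-control cells by qPCR. If you injected at the one-cell stage, the effect has probably worn off, so compare 2 and 7 dpf. Soaking in 20 µM from 6 dpf until collection may restore partial knockdown in that segment.
- The dose may be too low. Heat the stock at 65°C for ten minutes to redissolve it, check its concentration, and try two and four times your dose alongside matched control oligo, watching for toxicity.
- The altered transcript may be degraded. A frameshift often triggers nonsense-mediated decay, leaving a faint band despite good activity. The normal band should then fall, but saturated PCR can hide that. Use 25 to 28 cycles, or preferably qPCR across the normal junction, normalized to a gut gene expressed in the same region.
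- The assay may miss the main product. Retained introns can be too long to amplify, so add an intronic primer, using DNase-treated RNA and a no-RT control. Sequence the shifted band to confirm that it should disrupt the protein.

The quickest way to separate these is to run regional gut qPCR alongside embryos injected with 2 to 4 ng and collected at 1 to 2 dpf, provided the gene is expressed then. Strong missplicing in embryos points to larval delivery. A clear drop in one gut segment means you should score your phenotype there.

If both are weak, check your strain's target site for polymorphisms and try another junction. For loss throughout the intestine at 7 dpf, I would use F0 crispants or a mutant.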